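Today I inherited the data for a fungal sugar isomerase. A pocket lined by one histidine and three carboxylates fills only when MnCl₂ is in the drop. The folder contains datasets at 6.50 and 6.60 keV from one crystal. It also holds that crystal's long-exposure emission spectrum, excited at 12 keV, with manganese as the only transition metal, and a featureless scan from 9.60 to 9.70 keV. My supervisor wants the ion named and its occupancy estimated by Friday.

An element's anomalous signal jumps at its own absorption edge, so the manganese pair can locate manganese but cannot exclude a second metal. That matters when a crystal has picked up zinc, which generally binds histidines and carboxylates more tightly and can dominate a site that requires MnCl₂. Then I would need diffraction data across the zinc edge, and across those of any other fluorescing metals.

This crystal has no such competitor. Excitation at 12 keV would reveal zinc readily if it held a substantial share of the site, yet there is neither a zinc line nor a zinc edge. I can go ahead with the usual analysis.

I will make two anomalous difference maps with shared phases and resolution. For each, I will calculate A = 0.8 × site peak / mean sulfur peak, using well-ordered sulfurs. A clear rise puts manganese in the pocket, and that rise divided by 3.4 estimates its occupancy. I will then refine it as manganese and describe the occupancy as rough, since sulfur peaks are weak and B-factors differ.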